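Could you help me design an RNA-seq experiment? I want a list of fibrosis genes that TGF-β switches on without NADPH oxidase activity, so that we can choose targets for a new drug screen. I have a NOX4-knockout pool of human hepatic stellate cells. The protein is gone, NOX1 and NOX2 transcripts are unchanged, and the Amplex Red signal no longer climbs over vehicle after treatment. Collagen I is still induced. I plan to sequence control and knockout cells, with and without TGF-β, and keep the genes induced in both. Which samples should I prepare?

An Amplex Red signal sums the H₂O₂ released from all sources, so it can stop responding to TGF-β while remaining high. Stellate cells lacking NOX4 can have raised basal output sustained by NOX1. Its expression stays flat while p22phox, a subunit shared by NOX1–4, rises. Your list could therefore be full of genes that still need an oxidase. Settle this before making libraries.

1. Measure both genotypes with vehicle or 2 ng/mL TGF-β1 for 24 hours. Calculate rate = H₂O₂ / (mg protein × hours).
2. Compare the four absolute rates. This matters most, because dividing by each genotype's vehicle erases the baseline. Low, flat output supports depletion, whereas high, flat output suggests another source.
3. Profile the remaining NOX and DUOX isoforms, CYBA (p22phox), NOXO1, NOXA1, RAC1 and the NOX2 partners, confirming changes by immunoblot. Every detectable isoform remains a candidate.
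4. Give the knockout diphenyleneiodonium, starting near 2.5 µM. Read H₂O₂ at 24 hours, and α-SMA and collagen I at 48 hours. Losing both peroxide and markers suggests another oxidase, but check viability, since the drug also inhibits other flavoproteins.
5. Silence NOX1, or your leading candidate, with siRNA in the knockout. Require both H₂O₂ and marker induction to fall. Stable double knockouts may be hard to obtain.
6. Repeat with single and combined knockdowns in unedited cells and a second line. If only the combination blocks induction, the redundancy is not just an adaptation to editing.

Then sequence control, knockout and candidate-silenced knockout cells, each with and without TGF-β and with matched siRNA controls. Consider a gene oxidase-independent only if its induction survives demonstrably suppressed output.

Findings differ between laboratories, and the raised baseline rests on one edited line, so let your own rates decide whether this applies. That p22phox causes the extra activity is still a hypothesis.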